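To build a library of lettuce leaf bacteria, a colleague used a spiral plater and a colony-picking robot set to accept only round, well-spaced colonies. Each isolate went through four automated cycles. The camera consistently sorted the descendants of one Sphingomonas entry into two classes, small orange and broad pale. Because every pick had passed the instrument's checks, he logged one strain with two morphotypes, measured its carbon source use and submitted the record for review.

The record should be held as "two colony types, purity unresolved." The robot judges a colony's outline and spacing, but cannot see how many cells founded it. A clump containing two organisms can produce a perfectly round colony, and further cycles can carry both along. Their repeated appearance does not establish dimorphism.

The main correction is to disperse the cells before they reach the plater. I recommend this sequence.

1. Grow a minimum of three independent cultures and compare them by BOX-PCR. Give weight to broad disagreement and little to an isolated band.
2. Transfer a single colony into buffer containing sodium deoxycholate, then vortex at the highest speed for five minutes. Set up several dilute strengths, plus a control lacking detergent. Continue with a strength at which orange and pale types both remain viable. Eliminating one would give uniform plates for the wrong reason.
3. Plate dilutions and delay final imaging for at least a week, so the schedule does not exclude a slower partner. Have the robot collect several colonies from each class.
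4. Replate every pick. Accept a line only when its progeny fall into one class and its fingerprint is reproducible.
5. Apply each line alone to aseptically grown lettuce, with untreated plants as controls, and check that only the applied type is recovered. Keep lines that fail to establish.
6. Obtain 16S identifications, corroborated by MALDI-TOF or housekeeping genes. Matching species assignments do not make two lines identical, so compare their fingerprints too.

Should the lines remain stable and prove genetically different, create separate entries and repeat the carbon source panel, which may have measured their combined abilities. Genetically matched types that keep reappearing after thorough dispersal would support his original interpretation.

Experience with this treatment is sparse and concerns nodule isolates. Its advantage over vortexing alone is untested, so inspect the control before adopting it across the library.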